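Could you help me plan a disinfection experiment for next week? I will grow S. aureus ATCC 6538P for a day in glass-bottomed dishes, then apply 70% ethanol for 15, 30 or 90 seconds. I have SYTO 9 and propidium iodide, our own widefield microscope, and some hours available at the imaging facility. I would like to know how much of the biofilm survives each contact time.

Spend your facility hours finding out whether the green cells are green all the way through, ideally with structured illumination. In biofilms like yours, ethanol can leave many hollow green rings. They are probably damaged, and your widefield microscope may show them as ordinary live cells.

Not every lab gets the same result, so include untreated and thoroughly ethanol-killed dishes, and plate a matching dish for every condition. Use about 5 µM SYTO 9 and 30 µM propidium iodide, and look at each channel alone. Keep three tallies: I for green centres without red, R for red centres with or without a green edge, and H for empty rings.

If your healthy dishes are full of rings, titrate SYTO 9 before scoring. If rings instead accumulate as colonies disappear, I would treat them as damaged and try I/(I+R+H) at each time. When half the green-only cells are hollow, that halves the estimate.

Show the ring counts in their own column, and choose your contact time from the colony counts.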